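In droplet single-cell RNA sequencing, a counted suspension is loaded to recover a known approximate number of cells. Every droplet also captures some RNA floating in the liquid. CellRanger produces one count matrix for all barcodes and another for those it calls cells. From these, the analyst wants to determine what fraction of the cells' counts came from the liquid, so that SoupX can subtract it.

Suppose a marker makes up a share s of ambient RNA. A cluster that does not express it, with N total UMIs and contamination c, should contain about m = c × N × s marker counts. Therefore c = m / (N × s).

An empty droplet holds only ambient RNA, so m is about N × s and c approaches one. This is probably why empties called as cells can inflate the estimate severalfold, causing real expression to be subtracted.

Empties also add to the call count while carrying few UMIs. Their signature is thus excess calls plus a low peak in the log UMI histogram.

Loading tells us roughly how many cells exist, so when both signs appear, rerun with `--force-cells` about 20% above expected recovery. Because this keeps the highest-count barcodes, a surviving piece of the low peak shows that the cutoff passed the good cells. Raise the cap if none survives. Remove barcodes below each library's trough unless they have distinctive markers, recluster, and estimate using the complete raw matrix. The margin rests on little evidence, so check that neighboring caps agree.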